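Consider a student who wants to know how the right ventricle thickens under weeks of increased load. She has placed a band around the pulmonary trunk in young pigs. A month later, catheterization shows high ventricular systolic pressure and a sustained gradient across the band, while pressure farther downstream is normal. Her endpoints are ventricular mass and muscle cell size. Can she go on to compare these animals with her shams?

Yes, she can. You might hesitate over that normal downstream pressure, so let us think about when it would matter. If she were modeling chronic thromboembolic disease, she would need lasting plugs in the large lung arteries and high pressure upstream of them. Injected clot tends to dissolve, and beads settle too far out, so those preparations often undershoot. Long silk strands address that problem by lodging proximally and staying there.

But look at what supplies her load. It is a fixed band, which neither dissolves nor washes into the periphery, and the gradient shows that it is still working. Her question concerns heart muscle, which lies upstream of that band. Normal pressure beyond it is just what we should expect.

She should therefore carry on with the usual analysis. She records cardiac output alongside the gradient, since the gradient depends on flow. She weighs the right ventricular free wall, indexes it to body weight, and measures cell cross sections without knowing the groups. Then she reports her findings as the response to mechanical pressure overload.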